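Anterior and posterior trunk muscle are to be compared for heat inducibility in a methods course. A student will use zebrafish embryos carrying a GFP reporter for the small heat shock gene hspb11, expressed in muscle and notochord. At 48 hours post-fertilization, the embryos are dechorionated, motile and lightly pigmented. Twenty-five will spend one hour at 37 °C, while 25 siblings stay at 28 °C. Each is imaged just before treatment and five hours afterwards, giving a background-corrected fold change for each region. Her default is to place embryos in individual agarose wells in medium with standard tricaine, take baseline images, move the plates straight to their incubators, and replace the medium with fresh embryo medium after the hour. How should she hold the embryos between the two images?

Each fold change requires the same embryo to be identified twice, so individual wells are useful. Keeping its exact posture is unnecessary, because trunk regions can be relocated by somite number. Light pigmentation and developmental changes in GFP are covered by the unheated siblings, while notochord signal is a matter of drawing regions over muscle and does not depend on holding conditions.

The medium matters more. Moving the plates straight from imaging to the incubators leaves the embryos in tricaine for the entire treatment hour. Tricaine blocks sodium channels and suppresses the neural drive to muscle, removing contractions and their calcium transients. Small heat shock genes in muscle can respond to activity and mechanical load as well as temperature, so paralysis could alter the hspb11 response being measured. Anaesthesia at 37 °C may also depress circulation just as oxygen demand rises.

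The siblings receive tricaine too, but they control only for its effect at 28 °C, leaving any interaction with heat unaccounted for. Nor must the effect cancel between regions, since anterior and posterior muscle differ in maturity and loading. Replacing the medium after the hour comes too late, because the inducing stimulus has already passed. The size of any distortion is unknown, but immobility serves no purpose during incubation, and the wash need only be moved earlier.

She should therefore rinse out the tricaine immediately after baseline imaging and hold the embryos, free to move, in individually labelled wells of fresh embryo medium, away from the tricaine-soaked agarose. Both groups should receive the same short recovery, long enough for touch responses to return, before their hour at 37 °C or 28 °C. They should then remain drug-free at 28 °C until briefly anaesthetized for the second image.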